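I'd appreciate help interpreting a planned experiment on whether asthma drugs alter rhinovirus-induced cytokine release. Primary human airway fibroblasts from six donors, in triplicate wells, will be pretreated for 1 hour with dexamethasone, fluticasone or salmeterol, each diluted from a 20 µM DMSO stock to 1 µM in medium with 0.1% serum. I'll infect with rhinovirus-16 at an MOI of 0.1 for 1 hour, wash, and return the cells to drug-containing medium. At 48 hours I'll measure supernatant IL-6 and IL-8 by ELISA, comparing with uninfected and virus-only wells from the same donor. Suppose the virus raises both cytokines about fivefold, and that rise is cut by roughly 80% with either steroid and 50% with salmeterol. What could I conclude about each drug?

Diluting a 20 µM stock to 1 µM is a twentyfold dilution, so every drug well contains 5% DMSO, about 0.7 M. The virus-only and uninfected wells, as described, contain none. Each comparison therefore measures drug plus solvent, and matching by donor does nothing to cancel the solvent.

To matter, DMSO would have to account for a substantial part of a 50 to 80% reduction, which is quite likely here. Cultures are usually kept at about 0.1% or less. Two days at 5%, in primary fibroblasts with almost no serum, is likely to cause marked stress and some cell loss. DMSO can also suppress inflammatory signalling and IL-6 and IL-8 release without killing cells, and may alter viral replication. Normalising to viable cell number would therefore not repair the comparison.

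It is tempting to argue that the solvent cancels between drugs, since all three receive the same amount. The steroids' advantage over salmeterol does suggest a real difference, and fits established glucocorticoid pharmacology. However, it has no baseline and was measured in stressed cells. If DMSO alone cut the rise by 50%, salmeterol would be doing nothing. If it cut the rise by 70%, salmeterol would be increasing release. That is credible, because β2 agonists raise cAMP, which can enhance IL-6 production in airway cells.

The results would thus show only that each drug in 5% DMSO lowers cytokine levels. Both steroids are probably inhibitory, but the 80% cannot be assigned to them. Salmeterol cannot be called inhibitory at all, and its apparent benefit is most likely a solvent effect. The experiment should use stocks of at least 1 mM, giving 0.1% DMSO or less, with identical vehicle in infected and uninfected controls. Drug-only wells, viability at 48 hours and viral RNA or titre would then distinguish altered cytokine responses from toxicity or reduced infection.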